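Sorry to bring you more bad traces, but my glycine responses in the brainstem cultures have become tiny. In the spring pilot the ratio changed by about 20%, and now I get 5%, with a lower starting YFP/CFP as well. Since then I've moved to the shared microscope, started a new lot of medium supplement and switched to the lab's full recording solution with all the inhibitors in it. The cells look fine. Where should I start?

Start with the recording solution's ingredient list. A lower YFP/CFP suggests higher resting chloride, which would leave less driving force for glycine and explain both changes.

1. Look for furosemide, a KCC2 blocker such as VU0463271, or high-dose bumetanide, all of which can impair chloride extrusion. Also look for strychnine and picrotoxin, which block glycine receptors, and check the pH, since acid dims YFP. Even an anion channel blocker such as NPPB can raise resting chloride, possibly by depolarizing cells and driving influx through other routes. Test one coverslip in pilot solution, full solution, then pilot again, allowing 10 to 15 minutes each. If the full solution shrinks the response, omit the suspect inhibitor. If it shifts the baseline too, repeat in about 8 mM external chloride, where a shift due to influx should disappear.
2. If responses are small in both, check the microscope. Different filters, CFP bleed-through or unsubtracted background can lower the ratio and compress its changes, as can YFP bleaching. Subtract background in each channel, reduce the light and try a sister coverslip on the old rig.
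3. If they're small there too, compare supplement lots on age-matched cultures, since healthy-looking cells can still have less KCC2 or fewer glycine receptors.

Use fresh glycine and clean tubing, as strychnine can linger in shared lines. Once responses return, recalibrate on the shared microscope, because your spring ratios won't transfer between rigs.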